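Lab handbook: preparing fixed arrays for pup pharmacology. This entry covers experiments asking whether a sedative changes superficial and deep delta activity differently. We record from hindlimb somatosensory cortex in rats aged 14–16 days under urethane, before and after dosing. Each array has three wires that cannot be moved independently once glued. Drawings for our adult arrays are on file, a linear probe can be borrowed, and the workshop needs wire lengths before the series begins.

Most people would take the adult drawing and shorten it a little. However, adult delta reverses near 400 µm and peaks negatively in layer V, whereas these pups reverse gradually at about 750–900 µm (layers IV–V) and are most negative in layer VI. Their layers are already about adult thickness, but their middle-layer sinks are immature. Shortening only increases the error, and a "deep" wire at 1,000 µm may be nearly flat before any drug is given.

1. Draft the array at roughly 200, 850 and 1,500–1,600 µm. These depths should give positive, minimal and negative waves, although the outer two are anatomical estimates.
2. Before gluing, record several age-matched pups with a linear probe spanning the cortex. Reference to a neck wire, because a nearby reference distorts the profile.
3. Align each profile to the pia and calculate mean squared voltage at 0.5–3 Hz. Find the trough and check that simultaneous waves have opposite signs across it, since low power alone does not establish a reversal.
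4. Set the middle wire to the median trough depth and record the spread. The minimum is broad and varies between animals, so one pup is a poor guide.
5. Mark the tracks and assign layers histologically. Divide section depths by √(area after processing/area before) to undo shrinkage. Only after this calibration can the reversal serve as a layer marker.
6. For unclear profiles, calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is contact spacing. This locates the sinks, which should be mainly deep in pups and spread across layers III–V in adults.

Expect much weaker signals than in adults. Some pups barely reverse, and at days 14–15 deep power may have no clear peak. These targets come from limited evidence in one preparation, so repeat the mapping for other ages, areas, species, anaesthetics, waking animals or evoked responses.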